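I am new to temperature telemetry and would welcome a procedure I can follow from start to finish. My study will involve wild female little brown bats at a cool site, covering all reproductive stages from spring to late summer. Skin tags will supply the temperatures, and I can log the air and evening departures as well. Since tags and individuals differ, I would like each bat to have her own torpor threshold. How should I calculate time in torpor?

A threshold drawn from a bat's own record works only if the value taken as normal, called the anchor, comes from when she was warm. Some wild female little brown bats at cool sites show low skin temperatures for days or right until departure. Both usual anchors, the most common reading and the pre-departure reading, can then be cold, so cold stretches are scored as normal. This happens in some early-season females that are not visibly pregnant and some that have finished nursing. Pregnant females can also stay cold for most of a day, so examine everyone.

1. Record every 10 minutes, and exclude days with over 60 minutes missing.
2. Pool each bat's readings and find her mode, pre-departure value and 80th percentile. The percentile is a workable anchor, though it has not been shown to be superior. It needs more than about a fifth of readings to be warm, and persistently cold bats get cutoffs in the 20s Celsius.
3. Plot her trace with air temperature, departures and all three anchors. Look for a plateau above about 32°C. This step matters most.
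4. If all three lie there, keep the usual anchor. If only some do, take a warm one and report how durations depend on that choice.
5. If none does, confirm the tag was attached and discard faulty readings. A detached tag and a torpid bat can both follow air temperature, so the plot cannot separate them. Then try anchoring on any warm spells first. If there are none, mark her durations as unreliable.
6. Subtract 3°C from the accepted anchor. Score torpor wherever at least two consecutive readings fall below this, and total the time per day.
7. Report daily minimum skin temperature, which requires no threshold but shares any tag error.

Finally, run your analysis with and without the marked bats, and base your claims on what holds both ways.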